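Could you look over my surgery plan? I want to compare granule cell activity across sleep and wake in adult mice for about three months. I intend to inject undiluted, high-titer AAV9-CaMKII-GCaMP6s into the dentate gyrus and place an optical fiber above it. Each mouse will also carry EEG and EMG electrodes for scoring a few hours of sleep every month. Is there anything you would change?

Change the injection. That dose causes generalized seizures and some deaths, probably by making granule cells more excitable. Without an optical implant, seizures cluster at weeks 6–8; with a fiber, they can start at weeks 2–4. GCaMP6f, or 200 nL of your vector diluted fiftyfold to about 2 × 10^11 vg/mL, nearly eliminates them in mice without optical implants and should help yours. Monthly naps can miss seizures, so record video, EEG and EMG for 24–48 hours weekly from week 2 onward. Go with GCaMP6f, and confirm usable signals in your first animals.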